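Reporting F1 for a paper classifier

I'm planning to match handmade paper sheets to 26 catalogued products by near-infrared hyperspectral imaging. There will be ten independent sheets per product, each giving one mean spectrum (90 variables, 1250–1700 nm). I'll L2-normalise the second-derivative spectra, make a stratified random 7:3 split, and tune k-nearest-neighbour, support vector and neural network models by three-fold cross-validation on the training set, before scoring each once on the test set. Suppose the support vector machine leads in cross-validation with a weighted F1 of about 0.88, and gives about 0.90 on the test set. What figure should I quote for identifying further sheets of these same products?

The obvious figure is the test-set weighted F1 of about 0.90, because it comes from sheets that played no part in fitting or tuning.

That figure would be optimistic if information had passed between the training and test sets. With hyperspectral images, this most often happens when pixels or patches from one sheet land on both sides of the split. Here, each independent sheet gives only one spectrum, so it cannot. Derivatives and L2 normalisation are calculated within each spectrum and share nothing between sheets. Picking the best of three test scores could also flatter the result, but the support vector machine had already won in cross-validation.

The test score being slightly above 0.88 is unremarkable. You have 78 test sheets, three per product, so a difference of 0.02 amounts to only one or two sheets. The final model also learns from seven sheets per product, compared with four or five in each cross-validation round. A test set of this size gives a rough 95% interval of 0.82 to 0.95, treating F1 as behaving like accuracy in these balanced classes.

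The held-out estimate therefore holds for further sheets of these 26 products, sampled and imaged in the same way. Quote a weighted F1 of about 0.90 on 78 independent test sheets, with a bootstrap interval from your predictions, and give the cross-validation score of 0.88 alongside it.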